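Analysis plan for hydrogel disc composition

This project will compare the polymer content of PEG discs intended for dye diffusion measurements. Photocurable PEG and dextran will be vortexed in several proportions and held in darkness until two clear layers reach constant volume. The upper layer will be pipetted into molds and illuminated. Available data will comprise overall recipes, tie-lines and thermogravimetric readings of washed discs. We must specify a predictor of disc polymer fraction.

Each reading will come from a gel cast out of a settled, isolated phase. Overall PEG becomes the better predictor when mixtures are cured directly after vortexing, apparently while still partly homogenized. Here separation finishes before casting, so the ordinary equilibrium interpretation applies.

We will therefore regress disc polymer fraction on the tie-line's PEG-rich endpoint, including an intercept and inspecting residuals for curvature. Recipes sharing a tie-line should give similar discs if cross-linking is comparable. All discs will be washed and swollen identically, since water uptake lowers their polymer fraction.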